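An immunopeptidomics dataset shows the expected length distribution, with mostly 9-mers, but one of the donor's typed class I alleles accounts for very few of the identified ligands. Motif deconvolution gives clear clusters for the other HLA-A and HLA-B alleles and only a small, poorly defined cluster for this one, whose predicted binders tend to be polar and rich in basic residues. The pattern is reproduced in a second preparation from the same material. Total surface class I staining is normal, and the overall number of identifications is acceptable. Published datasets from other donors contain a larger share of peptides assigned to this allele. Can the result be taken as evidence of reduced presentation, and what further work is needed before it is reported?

Not yet. The likeliest explanation is technical loss, because polar, basic peptides bind C18 poorly and can escape during desalting or trap loading. A second preparation would reproduce that bias, and published datasets differ in both workflow and competing alleles.

First, check whether this allele's ligands crowd the start of the gradient and whether early eluters from other alleles are also scarce. Then spike isotope-labelled ligands spanning a range of hydrophobicity into the eluate before cleanup, and into another aliquot just before injection. If recovery is poor, load in 0.1% TFA without acetonitrile, bypass the trap, start near 2% acetonitrile and recover the flow-through on graphitic carbon. You can also replace C18 desalting with a hydrophilic interaction (HILIC) tip, which retains polar peptides when loaded in 90% acetonitrile with 20 mM ammonium formate at pH 3. Its advantage may be smaller over C18 loaded in TFA, so split an eluate and compare this allele's share after each cleanup.

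Acquisition or search bias is next. Include charges 1+ to 4+, confirm that the search is nonspecific, and try rescoring or EThcD. A control line carrying the same allele tests the whole workflow.

Reduced expression remains possible, since total class I staining can hide the loss of one allele. Confirm the typing at high resolution, including null and low-expression variants, and stain with an allele-specific antibody. If none exists, use allele-specific RNA or unique heavy-chain peptides, and check for loss of heterozygosity in tumour material.

Claim reduced presentation only if recovery is sound and an independent measurement agrees. Otherwise, report the allele as underrepresented among identified ligands.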